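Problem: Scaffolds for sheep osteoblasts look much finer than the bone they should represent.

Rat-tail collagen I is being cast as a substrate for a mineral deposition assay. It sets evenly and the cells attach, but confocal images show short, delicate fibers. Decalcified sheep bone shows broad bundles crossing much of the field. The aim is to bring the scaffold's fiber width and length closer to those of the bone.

Remedy: Assemble the collagen at 37 °C in 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO). Such heavy crowding yields long, thick bundles. The customary fix of gelling at 4 °C enlarges fibers too, but expect it to fall short.

1. Establish the target width and length from confocal images of Picrosirius red-stained bone.
2. Find the final PEG concentration in mg/mL from FVO × M / (2.52 × R³), with FVO set to 1, molar mass M in g/mol and hydrodynamic radius R in nm. Taking 8,000 g/mol and 2.5 nm gives about 200 mg/mL. Because the radius is cubed, try concentrations on either side as well.
3. Make a double-strength stock in PBS, nominally 400 mg/mL.
4. Bring the collagen to pH 7.5 and 2.25 mg/mL, then combine it with an equal volume of stock for about 1.1 mg/mL. For a denser scaffold, begin at twice the desired concentration and inspect the fibers again.
5. Cast and hold at 37 °C for one hour. Cells to be embedded must go in before gelation.
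6. Rinse twice with PBS to remove soluble PEG, then add medium and seed.
7. Image by confocal reflectance and apply identical ridge detection to scaffold and bone. Field edges cut long fibers short, and resolution limits the smallest widths.

If the bundles overshoot, use heavier PEG, recalculated for the same FVO. Expect intermediate fibers at 35–300 kDa and short microfibers at 1000 kDa, possibly because viscosity impedes assembly. PEG-free gels are finest.

Bundling can stiffen a gel roughly fivefold, so measure stiffness before crediting mineral deposition to architecture. Include a fine-fibered control made with 400 Da PEG at matched osmotic pressure. Density and alignment may still differ from bone. This guidance rests on one laboratory's rat-tail system, so verify your own batch and do not extend it to other crowders or low occupancy.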